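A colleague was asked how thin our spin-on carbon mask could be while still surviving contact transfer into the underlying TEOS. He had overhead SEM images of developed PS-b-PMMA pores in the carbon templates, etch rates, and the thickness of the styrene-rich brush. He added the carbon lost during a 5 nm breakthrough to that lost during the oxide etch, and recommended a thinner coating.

Pores that look open from overhead can sit on tens of nanometers of polymer. This brush can make carbon PS-wetting while TEOS remains PMMA-wetting, so the floor takes its own PMMA layer and the attached PS plugs the pore. His budget may therefore omit most of the oxygen step. He should measure the residue by cross-sectional TEM, divide by the in-hole etch rate, and add overetch. That time multiplied by the carbon erosion rate replaces his breakthrough loss. Thinning the template changes its geometry, so he must then remeasure.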